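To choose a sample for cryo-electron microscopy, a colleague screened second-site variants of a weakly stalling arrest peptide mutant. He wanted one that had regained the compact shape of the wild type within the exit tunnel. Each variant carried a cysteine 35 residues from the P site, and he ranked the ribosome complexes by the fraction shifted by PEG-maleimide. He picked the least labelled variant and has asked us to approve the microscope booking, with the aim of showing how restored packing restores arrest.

The booking should wait, because this ranking could select an extended chain. Even compact chains can expose position 35, and exposed cysteines reach different maximum labelling in different variants. The winner may simply have the lowest maximum.

He should rebuild the shortlist as follows.

1. Scan each candidate, the wild type and an extended reference with single cysteines from 20 to 45 residues, in steps of five. Go farther if a curve lacks its floor or plateau.
2. Label under identical conditions and calculate shifted/(shifted + unshifted) from background-corrected bands.
3. Divide by each variant's own plateau and locate the interval containing the half-plateau point.
4. Favour candidates whose interval matches the wild type and lies beyond that of the extended reference. Verify that RNase release makes their protected cysteines reactive.

He also needs a separate stalling measurement, since a chain can regain compaction without fully regaining arrest. A candidate that passes both tests merits microscope time, although labelling will not tell him whether to expect a local helix or diffuse compaction.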